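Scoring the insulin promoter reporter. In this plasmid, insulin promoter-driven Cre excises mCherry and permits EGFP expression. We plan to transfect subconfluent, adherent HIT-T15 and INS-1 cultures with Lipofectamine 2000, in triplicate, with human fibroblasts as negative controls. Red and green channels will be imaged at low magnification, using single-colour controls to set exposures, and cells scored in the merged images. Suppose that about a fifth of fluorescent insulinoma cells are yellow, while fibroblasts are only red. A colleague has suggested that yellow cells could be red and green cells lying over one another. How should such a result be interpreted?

Your colleague's suggestion is physically possible, since both insulinoma lines form clusters and low magnification can blur neighbours together. To explain a fifth of fluorescent cells, though, separately transfected red and green cells would have to coincide very often. In subconfluent adherent cultures, where many cells are untransfected, I would roughly expect this to account for a few percent, mainly in clumps. Bleed-through should be evident in your single-colour controls.

The construct itself gives you good reason to expect both colours in one cell. Lipofection delivers many plasmid copies, which need not all recombine. In addition, mCherry is made while Cre is still accumulating, and the stable protein persists after its gene has been excised. A cell can therefore stay red for days while turning green.

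I would interpret the yellow cells as mostly true double positives, reflecting partial or recent recombination, and count them with the green cells as having activated the insulin promoter. Red-only fibroblasts show successful delivery without detectable recombination, supporting selectivity for the insulinoma cells. Yellow does not by itself indicate weaker promoter activity or a distinct cell type. A higher-magnification look at isolated yellow cells, checking that both colours share one outline, should be enough to answer your colleague.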